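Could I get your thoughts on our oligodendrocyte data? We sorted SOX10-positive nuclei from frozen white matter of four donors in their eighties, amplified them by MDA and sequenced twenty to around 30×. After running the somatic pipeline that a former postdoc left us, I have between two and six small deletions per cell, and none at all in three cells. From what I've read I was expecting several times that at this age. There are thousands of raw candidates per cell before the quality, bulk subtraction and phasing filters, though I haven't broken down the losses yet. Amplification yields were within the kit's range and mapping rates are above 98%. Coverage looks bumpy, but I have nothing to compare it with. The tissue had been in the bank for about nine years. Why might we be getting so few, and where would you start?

My best bet is low detection sensitivity. Published burdens are usually extrapolated, and read-based phasing of MDA data often assesses only a fifth or so of the genome, so two to six calls could fit your expectation. Check whether those papers report corrected counts, and whether they include insertions.

I'd start by running known germline heterozygous deletions through the pipeline, skipping bulk subtraction and population filters, and counting survivors at each step. The pattern separates the main causes:

1. Losses at phasing usually mean too few sites have a nearby informative SNP. Divide your counts by the overall recovery (four calls at 15% implies about 27), or try SCAN2, which models local allele balance, although its indel calling was developed for PTA. If phaseable sites fail too, check whether the filter demands perfect linkage, since mismapping or mis-clipping can make a real deletion read look like reference. Try allowing one such read on the deletion haplotype, but no deletion reads on the other. This admits more artifacts, so fit each cell's candidate rate against read support as a constant (true deletions) plus a decaying error term, and require enough support to keep estimated false calls below 10%.
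2. Losses before filtering suggest uneven amplification, which yield and mapping rate won't reveal. Measure how many bulk het SNPs show both alleles in each cell, starting with the three zeros, and exclude poor cells.
3. Losses at quality filtering suggest inherited thresholds that don't suit 30× MDA. Retune against the germline set, cautiously, since most raw candidates are artifacts.
4. Good recovery throughout points to bulk subtraction. Check whether one stray bulk read is enough to reject a call.

If dropout is severe across the board, amplify a few fresh nuclei by PTA before blaming the tissue's age.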